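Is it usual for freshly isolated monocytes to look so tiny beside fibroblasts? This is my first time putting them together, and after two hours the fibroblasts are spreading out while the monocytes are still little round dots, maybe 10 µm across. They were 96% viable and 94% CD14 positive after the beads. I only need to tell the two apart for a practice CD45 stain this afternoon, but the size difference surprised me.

Yes, that's normal. Fresh monocytes look about 10 µm across while rounded, whereas a spread fibroblast can stretch to 100 µm or more. Your viability and purity are good, so go ahead with the stain.

- Expect a bright CD45 rim on the monocytes and negative fibroblasts. DAPI helps, since monocyte nuclei are smaller and often kidney shaped.
- Pipette gently down the wall, because monocytes are easily washed off at this stage. If your antibody tolerates fixation, fix first in 4% paraformaldehyde for 10 to 15 minutes. You don't need to permeabilise.
- Use Fc block for 10 minutes before the antibody to reduce nonspecific binding.

When imaging, focus slightly above the flat fibroblasts to get the monocytes sharp.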